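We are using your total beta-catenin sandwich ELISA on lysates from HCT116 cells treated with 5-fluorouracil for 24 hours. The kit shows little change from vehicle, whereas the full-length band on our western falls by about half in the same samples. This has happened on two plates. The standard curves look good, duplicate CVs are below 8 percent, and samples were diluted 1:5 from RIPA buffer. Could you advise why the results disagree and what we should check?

The most likely explanation is that the ELISA is detecting beta-catenin fragments as well as full-length protein. 5-Fluorouracil can induce apoptosis in HCT116 cells, and caspases cleave beta-catenin near both ends. Any fragment retaining the capture and detection epitopes will still count in the ELISA, while being lost from your 92 kDa band.

To check, examine an uncropped, longer exposure for products at roughly 65 to 90 kDa, ideally using an antibody against the central armadillo region, since terminal antibodies may miss them. Probe for cleaved PARP as well. The most direct test is to repeat the treatment with 20 to 50 µM Z-VAD-FMK added an hour beforehand. If the full-length band recovers, caspase cleavage is the likely cause.

The second possibility is that the samples are outside the assay's responsive range or affected by the buffer. Good standards and CVs do not exclude this, and a 1:5 dilution of RIPA still contains enough detergent to interfere with some antibody pairs. Please run one vehicle and one treated lysate at 1:5, 1:10, 1:20 and 1:40, with standards in matching buffer and a spike recovery. Dilution-corrected values should agree within about 20 percent, and recovery should be about 80 to 120 percent. If the difference emerges on dilution, use that dilution or change to a lysis buffer without SDS or deoxycholate. You can do this with your existing lysates, so we suggest starting here alongside the blot.

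Finally, confirm that both assays are normalised to total protein, measured by BCA. For the western, use a total protein stain and include a half load of vehicle lysate to verify that the signal is linear. Collect floating cells consistently, as they will contain much of the cleaved material.

If cleavage is confirmed, both results can be valid, and the western is the appropriate measure of intact beta-catenin. If the discrepancy remains, please send us the lot number, raw absorbances and uncropped blot.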